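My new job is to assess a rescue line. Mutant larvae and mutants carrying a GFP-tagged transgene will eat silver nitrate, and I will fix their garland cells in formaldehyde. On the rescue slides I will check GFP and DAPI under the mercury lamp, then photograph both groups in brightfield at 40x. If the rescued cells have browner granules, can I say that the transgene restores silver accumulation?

Only one group gets an extra viewing before I compare colours. With anything that responds to light, an inspection can leave a lasting mark that looks like biology. UV turns yellowish silver inclusions permanently brown, so my DAPI check would darken the rescue cells while any mutant granules stayed faint. I could credit the transgene with the lamp's work.

I could not claim rescue from that design. Skipping UV would leave poor contrast, so both groups must get it equally. I will find cells in brightfield and record GFP first, with matched exposures on all slides, since UV may bleach it. Then each cluster gets a timed 10 seconds of mercury light through the DAPI cube, with no other DAPI viewing, before I photograph it at unchanged brightfield settings.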